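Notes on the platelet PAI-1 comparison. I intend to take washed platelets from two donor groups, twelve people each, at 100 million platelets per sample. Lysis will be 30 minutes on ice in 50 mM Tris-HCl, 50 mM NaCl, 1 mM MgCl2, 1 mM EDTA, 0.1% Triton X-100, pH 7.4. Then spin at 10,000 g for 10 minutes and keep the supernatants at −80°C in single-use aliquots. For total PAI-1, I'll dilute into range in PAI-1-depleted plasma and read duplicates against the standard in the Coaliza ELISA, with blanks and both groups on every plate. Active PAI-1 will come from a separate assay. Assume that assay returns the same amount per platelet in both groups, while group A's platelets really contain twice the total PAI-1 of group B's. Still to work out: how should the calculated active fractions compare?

The active fraction is active PAI-1 divided by total PAI-1. With the same active amount per platelet and twice the total, group A should come out at half the fraction of group B. If B were 40% active, for example, A would be 20%.

This depends on the ELISA reporting the twofold difference faithfully, so the Triton in the lysates deserves a thought. Detergent could alter antibody binding or signal relative to a standard that contains none. However, 0.1% Triton X-100 is a mild, non-ionic condition that sandwich ELISAs generally tolerate, and it is comparable to the detergent levels routinely used in their wash buffers. Diluting into PAI-1-depleted plasma lowers it further, to 0.01% for an illustrative tenfold dilution, and makes the sample matrix predominantly plasma.

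To change the comparison, any remaining interference would also have to affect the groups differently. Both have the same platelet number, lysis buffer and handling, and both appear on every plate. A shared proportional bias cancels in the ratio. If the ELISA recovered only 80% of the antigen, the example fractions would become 50% and 25%, which still differ twofold. Group A may need about twice the dilution to fall in range, but a twofold difference in an already low detergent concentration is very unlikely to hide a doubling of antigen. Nor should an effect of Triton on PAI-1 activity change this calculation, since the activity readings are taken as equal and the total assay measures inactive protein too.

The obvious reading holds. I expect the ELISA to give about twice as much total PAI-1 per platelet in group A, and A's calculated active fraction to be about half of B's, with ordinary scatter among donors. The lower fraction reflects additional PAI-1 that does not register as active, while the measured amount of active inhibitor per platelet is the same in both groups.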